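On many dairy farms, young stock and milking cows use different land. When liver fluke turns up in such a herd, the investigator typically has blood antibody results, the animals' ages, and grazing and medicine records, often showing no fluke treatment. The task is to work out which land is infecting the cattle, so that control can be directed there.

Most people would test the oldest cows and, finding them mostly positive, blame the cow pasture. But a cow's present burden is the sum of the survivors from every season since her last effective treatment. Most flukes are lost within two years, yet very few are needed to sustain antibodies. Heifer infection alone can thus apparently keep much of a herd positive for years. The familiar fading of antibodies in about six months applies after effective treatment.

Each step follows from this.

1. Since any untreated exposure may contribute, reconstruct each cohort's grazing and dosing, including dry periods.

2. Since an unreplenished burden shrinks with time, compare ages. Before turnout, sample animals entering their second grazing season, first-lactation cows and the oldest cows.

3. Since a cutoff hides decline, obtain numbers and plot them against age. S/P% is 100 × the sample's corrected optical density ÷ the positive control's corrected optical density.

4. Since larger burdens tend to release more antigen and eggs, test the cows' faeces. Low to moderate antibodies declining with age, with few or no eggs, suggest persistence. High antibodies in old cows, strong coproantigen results and several shedders suggest reinfection. A faecal positive alone cannot date an infection.

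5. Since new infection is clearest in an animal that had none, follow seronegative cattle on the suspect pasture. Antibodies take two to four weeks to appear, coproantigen six to eight, and eggs longer, so bleed at housing and collect faeces in winter or spring. Seroconversion implicates that pasture once other exposures are excluded. Continued negatives indicate low risk for those seasons only.

Direct control at heifers if only they acquire infection, include cows if they are reinfected, and watch the bulk milk antibody trend. The evidence for persistence is observational and limited, and no validated S/P% separates the two patterns, which makes step 5 your essential check.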